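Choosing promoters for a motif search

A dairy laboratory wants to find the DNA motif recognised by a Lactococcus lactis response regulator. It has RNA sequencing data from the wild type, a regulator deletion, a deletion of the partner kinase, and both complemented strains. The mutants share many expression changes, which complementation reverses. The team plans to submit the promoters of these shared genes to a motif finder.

The motif depends on the input list, so consider what produces each change. For one gene, let W be wild-type log expression and S the effect of losing the system. Let R and K be any additional effects of the regulator or kinase remaining alone, perhaps through stray phosphotransfer.

- The kinase deletion gives W + S + R.
- The regulator deletion gives W + S + K.
- Either complemented strain gives W.

If S is zero and R resembles K, the singles agree although the gene does not need the system. Complementation removes all these effects together, so it cannot separate them. Such promoters could bury the true motif or supply another regulator's.

Removing both proteins eliminates R and K, giving:

S = log expression in the double deletion − W.

Therefore, build an unmarked, in-frame double deletion and profile it alongside the other strains. Search promoters whose expression changes in the double and recovers when both genes return. Set aside changes confined to the singles.

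Evidence on how often R and K matter is thin, so estimate them by subtracting the double from each single. Confirm any motif with binding assays.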